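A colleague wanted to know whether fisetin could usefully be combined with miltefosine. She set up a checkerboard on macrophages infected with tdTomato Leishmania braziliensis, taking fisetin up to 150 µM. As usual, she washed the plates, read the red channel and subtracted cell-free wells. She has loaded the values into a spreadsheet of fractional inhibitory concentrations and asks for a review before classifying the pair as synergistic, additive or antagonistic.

These readings could misclassify the pair. At tens of micromolar, fisetin can add red light that outlasts washing and subtraction, distorting the IC50s behind her fractions.

She should repeat single agents and combinations on slides, fix and Giemsa-stain them, and count amastigotes across 200–500 macrophages per culture. With load defined as percent infected × mean amastigotes per infected cell, she can refit using 100 × (1 − treated load/vehicle load).

A plate value is usable only if matching washed, uninfected cells remain within vehicle variation and added fisetin does not brighten infected wells.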